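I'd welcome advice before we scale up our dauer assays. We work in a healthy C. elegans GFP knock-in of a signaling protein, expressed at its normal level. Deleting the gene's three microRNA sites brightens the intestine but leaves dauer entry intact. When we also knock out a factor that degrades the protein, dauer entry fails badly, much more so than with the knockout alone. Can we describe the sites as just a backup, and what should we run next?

First find out what the site deletion does without GFP. Your results fit a backup role, but they also fit a fusion that is a little less active than the native protein. A moderate excess of that fusion would be harmless, while a huge excess would still disrupt dauer entry. Good health and normal abundance cannot distinguish these explanations.

Recreate the exact deletion by injecting untagged animals, as you will not realistically recombine it away from the tag. Pilot a few temperatures, then score the fraction forming dauers in both site mutants and both parents. Rest your claim on the untagged comparison. If that mutant is defective, the sites are needed in their own right.

Continue using GFP for expression, dividing mutant by parental intestinal fluorescence after background subtraction in stage-matched larvae. Verify comparable mRNA changes across backgrounds by RT-qPCR, and assay a direct target in both parents to test the fusion's activity.

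Rebuilding only the severe combination would settle little, since both versions could fail equally. This kind of masking has little documentation so far, and the site deletion alone is your best test for it.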